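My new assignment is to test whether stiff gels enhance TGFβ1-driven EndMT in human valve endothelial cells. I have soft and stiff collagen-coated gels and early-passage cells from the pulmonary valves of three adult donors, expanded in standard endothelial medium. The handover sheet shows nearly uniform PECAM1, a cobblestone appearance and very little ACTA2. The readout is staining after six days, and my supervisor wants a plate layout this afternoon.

I should put a vehicle well beside every treated well, for each donor on each gel. Stiffness could shift ACTA2 by itself, and those pairs let me separate that from the response to TGFβ1.

I did wonder whether the handover stain was enough to start on. It would fall short for hiPSC-derived cells specified with VEGF, BMP4 and TGFβ1, which can pass an early stain and still lose their identity within a week, probably because of those last two factors. These cells became endothelial in the donors' valves and were simply expanded here. They have no such differentiation history, so a change of specification recipe has no bearing on them.

I'll accept the cells and lay out four conditions per donor. On day six I'll subtract the vehicle ACTA2-positive fraction from the treated fraction, then compare that difference between gels within each donor. Stability in culture is not the same in every lab, so I'll check PECAM1 and shape in the vehicle wells while scoring, as I normally would.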